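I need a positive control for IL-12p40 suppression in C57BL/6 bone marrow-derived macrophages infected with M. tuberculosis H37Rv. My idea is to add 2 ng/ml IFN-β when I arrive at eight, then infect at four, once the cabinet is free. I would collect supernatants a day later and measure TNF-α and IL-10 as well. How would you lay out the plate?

Move the dose for your suppression control to four o'clock, when the bacteria go in. IFN-β given then removes about two-thirds of the IL-12p40 and lowers TNF-α, largely through IL-10. Given eight hours earlier, the same dose pushes IL-12p40 up, with a more modest rise in TNF-α. IL-10 climbs in both cases, so a good IL-10 signal won't tell you that suppression has worked.

For the first plate, I would use three blocks, dosed 12, 8 and 0 h before infection. Put IFN-β wells and vehicle wells in each block, and keep all medium changes the same. Infect the whole plate in one session and harvest 24 h later. Express each cytokine relative to the infected vehicle wells in its own block, expecting more IL-12p40 in the two early blocks and less in the last.

Early interferon may leave the cells more responsive to bacteria or less responsive to IL-10, but neither explanation is established. You can choose your control without settling that. Use addition at infection, and write that timing into the protocol.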